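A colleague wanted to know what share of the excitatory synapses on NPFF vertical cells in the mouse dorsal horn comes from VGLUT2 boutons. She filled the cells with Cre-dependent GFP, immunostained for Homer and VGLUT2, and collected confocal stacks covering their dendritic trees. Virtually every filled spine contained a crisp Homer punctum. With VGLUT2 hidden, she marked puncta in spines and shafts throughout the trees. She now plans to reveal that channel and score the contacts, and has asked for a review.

Counts like these arise because Homer concentrates at excitatory postsynaptic densities, so each stained punctum within a filled dendrite stands for one synapse. The count is only as complete as the staining in that cell type.

On dorsal horn GRPR neurons, many synapses have weak or barely detectable Homer, although neighbouring synapses stain well and Homer1 mRNA is not reduced. The warning sign is that their spines often look empty. Those cells need Cre-dependent viral PSD95-tagRFP alongside the fill.

Her cells are NPFF vertical cells, and virtually every spine has a clear punctum. That is the relevant evidence, because it comes from the very dendrites being counted. Homer is a reasonable marker here, and another vector is unnecessary.

She should proceed as planned. For each mouse, she should reveal VGLUT2 and divide the number of marked puncta apposed to a labelled bouton by the number marked. Because she selected puncta without seeing the boutons and sampled throughout the trees, she can report the fraction for the dendritic tree as a whole.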